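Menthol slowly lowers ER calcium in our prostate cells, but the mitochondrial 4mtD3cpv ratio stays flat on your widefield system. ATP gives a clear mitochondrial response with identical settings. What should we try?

Try a more sensitive sensor, such as mito-R-GECO1 (or mito-GCaMP6s or CEPIA2mt), with a pH control. A slow leak competes with ER reuptake and may raise matrix calcium too little for 4mtD3cpv to detect, even though ATP's burst registers. Record for several minutes from menthol addition, since preincubation could miss an early rise, then add 1 µM ionomycin to confirm the sensor responds.

The flat trace may still be real, as slow ER release often fails to create the local calcium peaks that drive mitochondrial uptake. If it persists, compare menthol with 1 µM thapsigargin and vehicle in calcium-free buffer, measuring cytosolic calcium with Fura-2 in parallel (a small leak may barely register). If both drugs give slow cytosolic rises and little mitochondrial signal, release rate is the likely explanation. Add ATP after menthol too: a reduced response fits depletion of the same store.

If thapsigargin gives a mitochondrial response at a similar cytosolic rise, check for depolarization with 20 nM TMRM, since high menthol concentrations can impair mitochondria, and lower the dose if needed.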